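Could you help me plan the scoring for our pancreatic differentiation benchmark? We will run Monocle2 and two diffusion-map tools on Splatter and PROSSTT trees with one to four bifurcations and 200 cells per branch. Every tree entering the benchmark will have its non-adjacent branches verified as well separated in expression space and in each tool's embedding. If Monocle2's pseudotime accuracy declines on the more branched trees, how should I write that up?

Write it up as a decline in Monocle2's performance, and score every level.

The time to hesitate is when endpoints or branchpoints lie near earlier segments, as they often do in Splatter embeddings. Monocle2's ordering suffers as those short-circuits increase, and a poor score may then say something about the simulation. Your trees will have verified separation in both expression space and the embeddings, so that overlap is absent, whatever would otherwise produce it.

Go ahead with the ordinary analysis. Give all three tools the same replicate trees, and use the true starting point wherever a root is required. Correlate inferred with true pseudotime, and compare assigned branches with the simulated labels. Plot both scores against bifurcation count for each simulator, showing the spread among replicates. State your separation criterion in the methods so that readers know what kind of trees the conclusion covers.

You have no reason to regenerate the larger trees or move them to a supplement. Keep them in the main comparison and attribute any decline to the method.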